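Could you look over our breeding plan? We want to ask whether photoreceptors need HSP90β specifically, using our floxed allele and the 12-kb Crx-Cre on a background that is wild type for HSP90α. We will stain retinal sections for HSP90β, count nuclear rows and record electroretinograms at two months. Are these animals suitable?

A conditional phenotype reflects every tissue where Cre acts, and your driver also reaches the pigment epithelium. Driver choice matters when HSP90α is absent: deleting HSP90β with the 12-kb line then gives whorled retinas and small mice, while BAC-Crx-Cre, the default there, preserves growth and early layering although most outer segments fail. Your mice retain HSP90α, however, and on that background retinal structure and function are normal with either driver. You have no need to switch. Go ahead with your cross, confirming photoreceptor protein loss on sections as planned.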